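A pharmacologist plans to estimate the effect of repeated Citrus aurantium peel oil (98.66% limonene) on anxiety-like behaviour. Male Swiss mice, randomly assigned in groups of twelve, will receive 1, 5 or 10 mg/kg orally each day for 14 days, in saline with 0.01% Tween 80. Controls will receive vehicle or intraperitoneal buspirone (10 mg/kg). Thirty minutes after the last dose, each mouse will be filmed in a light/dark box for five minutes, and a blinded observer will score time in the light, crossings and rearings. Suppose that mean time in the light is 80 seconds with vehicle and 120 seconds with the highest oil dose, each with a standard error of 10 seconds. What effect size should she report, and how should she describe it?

Time in the light records where a mouse is, which depends on movement as well as aversion. A stimulated mouse might wander more evenly between compartments, while a sedated one placed in the light might simply be slow to leave. Either could add 40 seconds without any reduction in anxiety. However, 10 mg/kg is a low oral dose of limonene, and marked motor effects are unlikely. The planned measurements would also expose them: sedation should reduce crossings and rearings, with long stationary spells on film, while stimulation should raise activity in both compartments. A small rise in crossings alone would be compatible with reduced anxiety.

The timing raises a separate question. Because testing follows the last dose by thirty minutes, an acute action could produce the same result as an adaptation built up over two weeks. This leaves the size of the effect intact, but prevents a claim that repeated dosing was necessary or that the effect persists.

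The appropriate comparator is the oral vehicle group, which shares the handling and dosing route. The difference is 40 seconds, with a standard error of √(10² + 10²), or 14.1 seconds. With twelve mice per group, each standard deviation is about 34.6 seconds, giving a Cohen's d of 1.15 and a Hedges' g of about 1.1. An inert oil would rarely give such a difference (t = 2.83, 22 degrees of freedom, unadjusted p about 0.01), and it should survive adjustment for three doses.

She should report that 10 mg/kg daily for 14 days increased time in the light by 40 seconds (unadjusted 95% confidence interval about 11 to 69), or 50% over vehicle, with g about 1.1. Presented alongside the other doses and activity scores, and provided those show no gross motor change, this is fairly described as an anxiolytic-like effect in male mice, large in estimate but imprecise in size.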